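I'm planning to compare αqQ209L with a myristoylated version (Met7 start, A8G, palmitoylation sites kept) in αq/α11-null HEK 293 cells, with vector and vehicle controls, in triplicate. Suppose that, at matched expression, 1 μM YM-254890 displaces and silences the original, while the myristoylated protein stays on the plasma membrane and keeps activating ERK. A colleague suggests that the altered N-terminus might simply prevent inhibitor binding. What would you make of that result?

Your colleague's alternative deserves a look, because a protein that never bound the drug would also stay put and keep signalling. However, YM-254890 binds in the cleft between the Ras-like and helical domains, at the linkers that join them. Your changes sit at the far end of the N-terminal helix, several nanometres away, and leave the contact residues intact. With affinity roughly in the nanomolar to tens of nanomolar range, 1 μM gives considerable headroom. Binding would have to weaken by tens to hundreds of times to leave signalling intact, which is a lot to ask of a distant lipid anchor.

I also considered whether drug or time could run out. A millilitre holds 1,000 pmol of inhibitor, against roughly a few picomoles of αq, so depletion is negligible. The drug traps the GDP-bound state, which Q209L visits slowly, but both constructs share that mutation, and silencing of the original shows that the exposure is long enough for it. By contrast, the anchors really do differ in lifetime. Palmitate turns over in minutes to hours, whereas myristate is essentially permanent, giving a direct reason for one protein to leave and the other to stay.

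I would read the result as good evidence that stronger membrane attachment confers resistance, and that displacement contributes to inhibition of Q209L. Loss of binding is unlikely, although ERK and localisation do not measure it directly. To close that gap, test whether the drug still shifts the myristoylated protein towards Gβγ binding and away from RGS2 in a pull-down.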